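If you delete a gene today, is its protein gone tomorrow? In mouse kidney, the transporter LAT4 lingers for weeks, because the cells that made it are long-lived and hold on to it. Test the animals early, and you may decide that the transporter hardly matters.

Now take a protein that a plant virus protease cuts. Change the residue just before the cut, and you might label it uncleavable. Yet it can still be cleaved, probably because the change creates another site one position along. In both cases, the label describes what we did, and some of the activity carries on regardless.

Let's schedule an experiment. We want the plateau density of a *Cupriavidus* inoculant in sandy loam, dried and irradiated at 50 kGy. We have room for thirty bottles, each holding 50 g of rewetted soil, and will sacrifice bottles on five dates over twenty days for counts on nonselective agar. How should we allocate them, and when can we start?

Before dividing thirty by five, notice that we too have named a material after its treatment and assumed the result. Any activity that persists will be folded into our answer. Irradiation is our deletion or mutation, and surviving bacteria are our lingering transport or cleavage. But kidney protein dwindles, while survivors can multiply. Our last samples, the ones defining the plateau, are the most exposed to overcounting.

Even 50 kGy cannot be assumed to sterilize dried soil, where *Deinococcus* can endure successive heavy doses. We don't know how often, so test each batch. Allow about a month beforehand to incubate rewetted samples for twenty days and hold the last plates a week. If anything grows, autoclave all the moist soil in its bottles, 20 minutes at 123°C, within a few days of inoculation, and retest. Then assign four inoculated and two uninoculated bottles to each date, including days zero and twenty, and confirm colony types by strain-specific PCR before fitting the plateau.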